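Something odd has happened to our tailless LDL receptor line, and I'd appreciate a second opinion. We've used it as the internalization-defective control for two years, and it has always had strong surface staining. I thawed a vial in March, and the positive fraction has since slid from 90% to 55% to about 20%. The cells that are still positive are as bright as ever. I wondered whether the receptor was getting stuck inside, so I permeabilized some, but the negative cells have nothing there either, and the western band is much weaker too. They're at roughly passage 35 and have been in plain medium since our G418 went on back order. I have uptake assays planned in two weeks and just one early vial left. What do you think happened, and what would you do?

It looks as though cells that have silenced or lost the transgene are taking over now that selection is off. A growing negative population beside fully bright cells is typical of that, and your permeabilized stain and weaker western argue against retention. Contamination with another line is the less likely alternative.

I would sort the remaining positives this week, since 20% is plenty. Detach with EDTA to spare the receptor, stain cold with an azide-free antibody, and collect a few hundred thousand cells or more at the original brightness. Magnetic beads will do if you can't get sorter time. That should leave time to expand them for your assays.

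Meanwhile, borrow G418 or order it elsewhere, remembering that it is also sold as Geneticin. Add it a day or two after sorting at your original selection dose, commonly 400 to 800 micrograms per mL of active drug, and treat parental cells alongside to check the new lot. I wouldn't rely on the drug alone, because killing takes a week or more and cells can stay resistant after silencing the receptor.

Keep the early vial frozen until you have G418. Then thaw it, add selection once the cells recover, check staining and mycoplasma, and bank at least ten vials before using it for experiments. If it expands in time, it is the better source for your assays. If the March vial came from the same freeze, watch this one for drift too, and single-cell clone it if negatives appear under selection.

Restain two or three days before the assay, aiming for at least 90% positive, and confirm that the cells bind LDL at 4°C but internalize it poorly at 37°C. Express uptake relative to surface binding, because cells with no receptor also take up little LDL and could pass for a working control. If the culture is still mixed, use fluorescent LDL and gate on receptor-positive cells with a noncompeting antibody, or postpone a bulk assay by a week.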